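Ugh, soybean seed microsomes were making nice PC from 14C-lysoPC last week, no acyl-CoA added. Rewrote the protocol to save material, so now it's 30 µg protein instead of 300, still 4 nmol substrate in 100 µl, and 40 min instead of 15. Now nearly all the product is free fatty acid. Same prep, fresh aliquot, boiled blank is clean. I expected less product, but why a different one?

Most likely it's because you now have ten times more lysoPC per membrane, up from about 13 to 130 nmol per mg protein. Near their endogenous lysoPC level, seed microsomes can make mainly PC by passing an acyl group from one lysoPC to another, whereas a large excess can go mainly to fatty acid. Your old dose was probably near that level. The reason for the shift is uncertain, though lysoPC is a detergent and may disturb the bilayer. The clean blank says the hydrolysis is enzymatic.

The longer incubation may add to this, since PC can plateau or be broken down while fatty acid keeps accumulating. Count diacylglycerol too, as new PC can end up there. You've also cut any endogenous acyl donors tenfold, so PC synthesis that relies on them would run out sooner.

To save material, shrink the whole original reaction. Try 60 µg protein and 0.8 nmol lysoPC in 20 µl for 15 minutes, in a small capped tube. Check that you'll have enough counts, and use less unlabelled carrier if needed. For new preps, measure endogenous lysoPC by TLC and GC, add about the same amount, and allow for its dilution of your label when calculating nmol.

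To separate the causes, run 30 µg in 100 µl with either 0.4 or 4 nmol, stopping each at 15 and 40 minutes, beside one original reaction. If PC's share recovers at 0.4 nmol, it was the ratio. If it's good at 15 minutes and poor at 40, it was time. If only the original works, dilution matters, so keep the membranes concentrated. If that fails too, suspect the aliquot and thaw another.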